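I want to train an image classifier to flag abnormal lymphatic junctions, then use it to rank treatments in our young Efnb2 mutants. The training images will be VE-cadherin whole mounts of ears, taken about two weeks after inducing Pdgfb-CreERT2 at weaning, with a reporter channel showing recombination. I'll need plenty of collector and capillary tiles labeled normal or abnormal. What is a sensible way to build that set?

The usual shortcut would be to let the reporter supply the labels, with positive vessels called abnormal and negative ones normal. That would teach my classifier that disorganized buttons are healthy. In these ears the capillaries look abnormal although the driver normally spares them, probably as a knock-on effect of collector damage. A treatment that really restored buttons could then get no credit.

So the normal class has to come from induced, Cre-positive control littermates. I'll process their ears with the mutants, add LYVE1, and sample the same regions. Capillary tiles must come from blind-ended vessels, as LYVE1 also appears on mutant collectors. I'll grade junction shape without seeing genotype or reporter, compare capillaries with capillaries, and hold out whole animals for validation.

The ranking will tell me which treatments improve buttons, but it won't locate their action in capillary cells. I'll therefore have the model report collectors and capillaries separately, and I'll begin training once the control ears have been imaged.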